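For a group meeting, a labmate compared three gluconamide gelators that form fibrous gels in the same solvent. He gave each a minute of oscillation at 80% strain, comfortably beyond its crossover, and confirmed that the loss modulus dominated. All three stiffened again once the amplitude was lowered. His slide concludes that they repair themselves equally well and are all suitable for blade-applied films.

Extend the breaking strain to about 700% before calling these gels equivalent. A dominant loss modulus does not establish that the fibres were destroyed. Gels that rebound after modest yielding can stay almost entirely soft after several hundred percent, and a blade imposes at least that.

He should begin with new material and a settled baseline at a probe strain linear for all three. Starting at 100%, he should alternate 3 minutes of deformation with 30 minutes of probing, adding 100% each round. Percentage recovery is 100 times the rested G′ divided by the original baseline. Using the previous round as the denominator would disguise a steady decline.

Previously unsheared portions should then be cycled at 100% and at 700% under matching conditions, separating amplitude from accumulated wear. Any apparent failure needs an edge inspection and a repeat at a different gap.

The revised slide should show gentle and harsh results with their strains and durations, emphasising the harsh ones. Few data underpin 700% itself, so his own curves should guide the final range.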